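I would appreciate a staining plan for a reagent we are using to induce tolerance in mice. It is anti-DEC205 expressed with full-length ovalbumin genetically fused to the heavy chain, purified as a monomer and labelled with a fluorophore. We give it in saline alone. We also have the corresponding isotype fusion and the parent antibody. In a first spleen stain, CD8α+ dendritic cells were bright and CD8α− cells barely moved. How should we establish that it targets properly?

Your first stain can be read at face value, and a standard specificity check is enough. Receptor expression becomes a poor guide when an antibody carries a chemically attached minimal epitope or phosphorothioate oligonucleotide, since either may bind cells on its own. Your antigen is a full-length genetic fusion with no oligonucleotide attached, so neither cause is present. You can leave out competition with free peptide or oligonucleotide.

1. Prepare splenocytes on ice with your usual Fc block, viability dye and subset markers. Gate live, single conventional dendritic cells and divide them by CD8α expression. Include a tube without the test reagent to define background.

2. Titrate the targeted fusion, isotype fusion and labelled parent antibody from about 0.3 to 120 nM. Check that the two fusions carry similar amounts of dye, and select a concentration below saturation that separates the subsets clearly.

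3. At that concentration, stain with and without a 15-minute preincubation in 100 µg/ml unlabelled anti-DEC205. This is the comparison that matters most, because it directly tests dependence on the receptor.

4. Record median fluorescence for both subsets. Where there is signal above background, calculate the fraction blocked as (unblocked − blocked)/(unblocked − background). Skip the ratio for a subset that barely stains, as its denominator will be mostly noise.

5. Repeat with independent spleens. Accept the reagent if it follows the parent antibody's pattern, blockade removes essentially all staining, and the isotype fusion remains close to background.

6. Proceed to your mouse experiment with the isotype fusion as the control. Measure uptake and the T-cell response there, since staining establishes binding and cannot tell you whether tolerance will follow.

Nothing you describe calls for rebuilding the construct.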